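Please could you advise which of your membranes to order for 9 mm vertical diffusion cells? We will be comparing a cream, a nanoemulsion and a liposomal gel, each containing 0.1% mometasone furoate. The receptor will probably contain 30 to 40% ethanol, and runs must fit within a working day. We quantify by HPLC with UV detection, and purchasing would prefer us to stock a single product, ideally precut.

I'd choose hydrophilic PTFE, 0.45 µm, in precut 25 mm discs. It tolerates 40% ethanol, generally binds little drug and offers little diffusional resistance, which helps you get measurable release from a 0.1% product within a day. That diameter usually suits 9 mm cells, but measure your flange, and specify the hydrophilic grade because ordinary PTFE may not wet reliably at your ethanol content.

There are two good alternatives:

- Regenerated cellulose, 0.45 µm, is also low binding and ethanol compatible. Choose it if PTFE gives poor recovery or lets oil through.
- Regenerated cellulose dialysis membrane, around 12 to 14 kDa, is better if you must measure only free drug, since nanodroplets and liposomes can pass through 0.45 µm pores. It is slower, however, and may mask differences between products.

Before purchasing commits, get a small pack of each 0.45 µm membrane and make four checks:

- Soak three discs in dilute mometasone furoate in your receptor for six hours at 32 °C, looking for at least 95% recovery.
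- Inject a drug-free membrane soak to check for interfering peaks at your wavelength, typically about 250 nm.
- Run three cells per formulation on each membrane. Check the receptor for carrier passage, ideally by DLS, and look for thinning of the dose, which suggests ethanol is diffusing back into it.
- From those runs, compare rate, lag and retained drug, extracted by sonicating the wiped discs in ethanol for 15 minutes. A membrane that passes dissolved drug well can still slow lipid-rich vesicles, and possibly your other products, enough to change the ranking. If the membranes disagree, confirm with six cells and prefer the one with low retention and short lags for all three products, provided carrier isn't crossing.

For the comparison, presoak the discs in receptor for 30 minutes, apply about 200 to 300 mg, occlude, and run six cells per product at 32 °C. Sample at 0.5, 1, 2, 3, 4 and 6 hours, then compare slopes of cumulative release per area against the square root of time. Use the lowest ethanol content that maintains sink conditions, and degas the mixture, as it readily forms bubbles on warming.

With only 0.64 cm² of area, the early cream samples may approach your quantitation limit. If so, try a 50 to 100 µL injection before changing the membrane. Once the pilot passes, order enough from one lot for the whole study.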